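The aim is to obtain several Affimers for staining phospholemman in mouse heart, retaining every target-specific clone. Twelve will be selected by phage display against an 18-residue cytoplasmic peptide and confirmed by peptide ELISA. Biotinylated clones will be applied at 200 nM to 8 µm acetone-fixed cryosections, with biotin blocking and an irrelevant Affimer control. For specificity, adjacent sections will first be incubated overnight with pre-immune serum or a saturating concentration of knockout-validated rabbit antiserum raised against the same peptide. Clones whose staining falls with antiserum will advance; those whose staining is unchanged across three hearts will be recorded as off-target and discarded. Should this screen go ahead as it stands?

Because every target-specific clone must be retained, the screen depends on whether a true phospholemman binder could stain equally well after antiserum. Several features present little difficulty. Heart is rich in endogenous biotin, but blocking and the irrelevant Affimer address that background. Acetone permeabilises membranes, exposing the cytoplasmic tail to both reagents, while pre-immune serum controls for general effects of the overnight incubation.

Displacement of antibody by 200 nM Affimer is possible, although antibodies bound overnight, often bivalently, should mostly dissociate slowly. Partial exchange would usually still leave a detectable fall in staining, so this alone would not overturn the design.

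Epitope coverage is less secure. A shared immunogen of only 18 residues makes overlap likely, and a bulky IgG will obstruct some neighbouring sequence. However, an antipeptide response can concentrate on a few residues at one end, and an extended peptide of this length spans roughly six nanometres. A small Affimer, selected independently, could bind the other end alongside the antibody. Phospholemman's tail is also variably phosphorylated, so the two reagents could prefer different populations of molecules. Saturation means that the antiserum has filled its own sites, and knockout validation shows that those sites belong to phospholemman. Neither establishes that every Affimer site is covered.

Reduced staining therefore supports specificity, whereas unchanged staining could reflect either an off-target binder or a genuine binder that does not compete. Three hearts would reproduce the same ambiguity, and peptide ELISA cannot identify what a clone binds in tissue. The clones wrongly lost could be especially useful ones, recognising distinct epitopes.

The screen should proceed only with the discard rule changed. Blocked clones will advance, while unblocked clones will be held as unresolved and compared on wild-type and phospholemman-knockout heart sections, with rejection reserved for staining that persists in the knockout. Most genuine clones will probably be blocked, but losing at least one of twelve is a credible risk under the present rule.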